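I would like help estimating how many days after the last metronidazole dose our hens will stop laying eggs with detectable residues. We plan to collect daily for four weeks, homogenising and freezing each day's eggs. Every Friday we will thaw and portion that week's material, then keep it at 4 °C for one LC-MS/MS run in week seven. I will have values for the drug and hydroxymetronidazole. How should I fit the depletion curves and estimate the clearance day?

Fix the storage before choosing a model, or the hens may seem to clear the drug too early. Refrigerated homogenate typically loses over half its metronidazole and about three quarters of its hydroxymetronidazole in a month. The low residues that determine your clearance day can vanish altogether. Your earliest eggs would also wait longest, distorting the slope. Neither internal standards at extraction nor an average correction will repair that.

1. Portion each homogenate on collection day and freeze it immediately at −20 °C.
2. Run batches in weeks three and five, so that no sample is more than a month old. Both compounds hold steady for that long.
3. For each compound, fit log concentration against time over the terminal decline, allowing for repeated eggs from each hen and treating non-detects as censored.
4. Estimate when an upper tolerance bound falls below the detection limit, and take the later of the two dates.

Anything refrigerated for weeks gives only a minimum if positive and is inconclusive if negative, so leave it out of the fit.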